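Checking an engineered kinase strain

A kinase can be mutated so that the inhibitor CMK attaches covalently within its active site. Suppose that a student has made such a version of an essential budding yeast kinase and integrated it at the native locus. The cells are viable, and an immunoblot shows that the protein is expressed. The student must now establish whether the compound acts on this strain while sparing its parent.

The customary test is to dose a flask once and measure doubling time. Its weakness is that kinase activity can start returning within 60–90 minutes, about one cell cycle, so a sensitive strain may grow almost normally. The same strain can remain arrested for days on agar, probably because sparse cells share a large reservoir of inhibitor.

Prepare YPD plates with 10 µM CMK and controls with 0.1% DMSO. Spot threefold dilutions of density-matched mutant and parent on both, diluting until colonies are separate, and incubate at 30°C for two to three days. Judge each strain against its own control. A responsive mutant shows little or no growth on CMK, whereas the parent is unchanged.

Biochemical confirmation must come early. Blot for substrate phosphorylation before and 15 minutes after adding 20 µM CMK to log-phase cells. To prolong inhibition, try dosing both strains every 20–30 minutes and confirm by blotting.

Laboratories report mixed outcomes, and sensitized Kin28 strains do arrest in liquid, so test any new kinase both ways.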